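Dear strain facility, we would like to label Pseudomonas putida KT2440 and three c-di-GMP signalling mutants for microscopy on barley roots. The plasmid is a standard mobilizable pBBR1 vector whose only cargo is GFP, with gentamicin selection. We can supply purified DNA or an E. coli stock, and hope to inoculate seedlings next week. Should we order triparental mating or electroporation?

The route matters when a construct can be altered during entry and still pass selection, because its failure may then be read as a trait of the recipient. Your host and backbone do bring such a case to mind. Electroporation reportedly rearranges pBBR1 plasmids carrying the cyclase gene rup4959, for reasons unknown, which can make mutants seem unable to wrinkle. We move those by mating.

That concern, however, attaches to cyclase constructs. Your c-di-GMP changes are in the chromosomes, and the plasmid is an ordinary fluorescent reporter, for which electroporation is well established.

Please order electroporation and send the purified DNA with the four strains. We will pulse washed cells, let them recover in LB, select on gentamicin at 30°C, and return fluorescent colonies as usual.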